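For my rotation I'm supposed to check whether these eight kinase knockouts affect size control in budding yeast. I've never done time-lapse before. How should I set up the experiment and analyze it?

I'd film newborn daughters and ask whether each knockout takes more or less time to bud than wild-type cells born equally large, since most size control happens in daughter G1. That wait depends little on growth rate, whereas budding size can mislead: a slow grower buds smaller even with normal timing. Include the parent strain every session, with whi5 (short G1) and cln3 (long G1) deletions as controls.

Grow cells overnight in synthetic complete glucose at 30 °C, keeping them below OD600 0.5. Sonicate briefly and load sparsely into a microfluidic chamber, or use a 2% agarose pad made with medium, which is simpler but crowds sooner. Take phase or brightfield images at 60× every 3 minutes for 6 to 8 hours, with autofocus and a stage prewarmed for an hour. Aim for 50 to 100 daughters per strain on each of three days.

Segment and track with YeaZ or Cell-ACDC, checking outlines by eye, and record volume and time at birth and budding. Skip daughters born in the last 100 minutes, whose long G1s would be missed. Bin by birth size where mutant and wild type overlap, subtract the wild-type median G1 duration from the mutant's in each bin, and average, using days as your replicates. A positive score suggests the kinase promotes G1 exit, and a negative one that it restrains it.

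For the strength of control, plot ln(budding volume/birth volume) against ln(birth volume). A slope of minus one means perfect size control, zero means none, and wild type falls between. Measure growth rate too, because slow growth alone can lower or flatten this line. For slow knockouts, especially beyond two hours per doubling, check that wild type slowed equally by a poorer carbon source keeps its timing at matched birth size.

Before filming all eight, take one wild-type movie through the whole analysis. Doubling in about 90 to 100 minutes tells you the conditions are good.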